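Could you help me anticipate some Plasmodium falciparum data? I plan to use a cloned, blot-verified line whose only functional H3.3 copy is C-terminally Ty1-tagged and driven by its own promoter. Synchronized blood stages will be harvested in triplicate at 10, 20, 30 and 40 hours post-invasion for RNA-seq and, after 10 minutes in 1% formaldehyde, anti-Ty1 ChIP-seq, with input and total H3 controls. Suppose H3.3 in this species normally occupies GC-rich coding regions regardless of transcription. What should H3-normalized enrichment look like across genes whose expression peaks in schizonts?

Let's start with what the ratio removes. Total H3 comes from the same fixed chromatin, so nucleosome occupancy, DNA copy number and most AT-related recovery bias largely cancel. If schizont genes lose nucleosomes when transcribed, both signals fall together. New histones made during replication could change the global H3.3 fraction, but scaling libraries by depth mostly hides that, so we are measuring relative distribution.

Could the tag mislead us? It would have to redirect H3.3 or substantially disturb development. A viable clone relying on it, under the native promoter, makes severe impairment unlikely, and our RNA-seq will reveal shifted staging. A C-terminal tag might also weaken binding by an H3 antibody directed at that end. That would exaggerate enrichment wherever H3.3 is abundant, but wouldn't make it follow transcription.

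So we should see enrichment across the coding regions of schizont genes, dropping in their AT-rich flanks and introns, with broadly similar profiles at 10, 20, 30 and 40 hours. Their RNA should climb sharply towards 40 hours without a matching rise in H3.3/H3. They should resemble ring-expressed or silent genes of similar GC content, with differences between genes following composition.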